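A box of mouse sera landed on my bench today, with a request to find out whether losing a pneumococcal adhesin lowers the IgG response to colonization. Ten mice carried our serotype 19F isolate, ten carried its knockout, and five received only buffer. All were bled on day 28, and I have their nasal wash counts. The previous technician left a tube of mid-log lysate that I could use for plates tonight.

What did these mice actually encounter? The bacteria in their noses grew in aggregates and biofilms, with a different protein mixture from the cells in that tube. If the knockout induces less IgG against biofilm proteins, tonight's plates could miss it, and I would wrongly dismiss the adhesin.

So I need two coatings, both made from the parent isolate. I will check its biofilm with crystal violet first and bring in a strong former if staining is faint, because otherwise I would gain little. Then I will collect the washed layer from a 24-hour static dish and fresh mid-log cells, lyse them the same way, and coat each overnight at 4°C at 2 µg/mL.

Every serum gets titrated around 1:1,000 on both. I will record the two background-subtracted signals and divide biofilm by broth wherever the broth signal is clearly above background. Buffer-only mice should read low throughout. I also need those wash counts, since lighter carriage could explain less antibody. The knockout may truly induce a normal response, but the old tube alone cannot establish that.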